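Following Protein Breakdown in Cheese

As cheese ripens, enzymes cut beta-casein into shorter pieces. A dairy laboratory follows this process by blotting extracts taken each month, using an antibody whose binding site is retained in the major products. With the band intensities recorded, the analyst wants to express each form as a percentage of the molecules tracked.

Begin by staining and blotting matched loads of digested, purified casein. Fragments with identical epitopes may blot with very different efficiencies, distorting percentages or hiding products. Evidence across proteins is sparse, so test casein directly.

For each identified form, divide Coomassie intensity by sequence-calculated mass to estimate relative moles. Divide blot intensity by that amount to obtain its response factor, keeping both signals linear. Divide each cheese band by its own factor before calculating percentages. Trust a blank position only if that fragment is detectable when spiked at a relevant level into denatured cheese extract.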